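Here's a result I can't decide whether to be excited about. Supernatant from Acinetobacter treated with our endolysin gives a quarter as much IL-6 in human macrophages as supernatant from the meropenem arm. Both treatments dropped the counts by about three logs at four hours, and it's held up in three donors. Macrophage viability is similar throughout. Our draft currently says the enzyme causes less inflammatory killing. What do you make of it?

It's promising, but so far you've shown less inflammatory supernatant, which is narrower than less inflammatory killing. I see three explanations.

1. Spinning or 0.22 µm filtration may have removed the LPS. That's my bet, since many Acinetobacter endolysins are cationic and may bind it into aggregates. Check yours by comparing whole suspension, unfiltered supernatant, filtrate and pellet resuspended to the original volume, across dilutions.
2. Meropenem may inflate the comparison, because cells can swell and shed envelope before dying. Include untreated and sonicated bacteria as references.
3. The enzyme may neutralise LPS or dampen the macrophages. Add it to meropenem supernatant and to Pam3CSK4. Suppressing only the former suggests neutralisation.

Run the whole suspensions first. Three logs leaves survivors that can kill macrophages, so strengthen treatment or use fewer bacteria until plating gives no colonies, and include an effective antibiotic in every well. If the gap persists, ideally for TNF too, be excited. Meanwhile, state any spinning or filtering and write that "at comparable killing, supernatants from endolysin-treated cultures induced about 75% less IL-6 than those from meropenem-treated cultures."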